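A virologist would naturally assume that counting integrated HIV reporter copies after a week tells you how many went in. But T cells expressing viral genes are probably outgrown meanwhile. Untreated cultures lose copies, so a drug that both blocks integration and silences the virus can look ineffective.

Now take gene editing in cultured cells with a harsh delivery reagent. The proportion edited can sink over time, although the edit does no harm. The successfully edited cells probably received the most reagent, and fall behind.

In both, the cells you care about pay a price, and growth shifts the sample towards those that don't.

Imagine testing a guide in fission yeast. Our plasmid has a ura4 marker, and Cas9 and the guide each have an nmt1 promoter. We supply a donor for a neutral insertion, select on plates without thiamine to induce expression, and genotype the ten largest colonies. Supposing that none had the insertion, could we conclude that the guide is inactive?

Editing is the price here, and taking the largest colonies does what the late harvest did. The repeated promoter might let cells stop paying, by recombining away part of the editor. Ten negatives could then condemn a working guide. Sampling earlier won't help us, though, since the fastest colonies appear first.

In budding yeast, two GAL1 promoters on an editing plasmid tend to give large, poorly edited colonies, probably through that recombination, so you pick small even for neutral edits. In fission yeast, treat this as a suspicion. Plate sparsely, wait for small colonies, and genotype about a dozen beside the large ones, using primers outside the donor arms. If insertions turn up mainly in the small class, keep the guide and pick from that class.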